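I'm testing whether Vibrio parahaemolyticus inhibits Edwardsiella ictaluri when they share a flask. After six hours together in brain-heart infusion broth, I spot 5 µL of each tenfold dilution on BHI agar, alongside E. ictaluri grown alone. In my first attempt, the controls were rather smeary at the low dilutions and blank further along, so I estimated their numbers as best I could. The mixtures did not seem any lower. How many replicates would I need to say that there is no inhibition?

What stands out is that your controls go from smears to nothing without passing through countable colonies. E. ictaluri can do this on unsupplemented BHI agar, probably because peroxide prevents growth unless enough cells lie together to break it down. Your Vibrio is catalase-positive and could be protecting nearby cells on the mixed spots. That would favour recovery from co-cultures and conceal inhibition, however many replicates you ran.

Start by remaking all the counting plates with bovine liver catalase at 100 U/mL. For each litre, weigh out 100,000 divided by the lot's activity in U/mg, which comes to 20 mg at 5,000 U/mg. Dissolve it just before use, sterilize it by filtration, and stir it gently into autoclaved BHI agar cooled to 45–50 °C. Pour promptly and store the plates in a dark refrigerator.

Next, put one E. ictaluri dilution series on both the old and new recipes. This check matters because the remedy is known from only one strain and the peroxide explanation is unproven. Look for distinct colonies declining roughly tenfold per dilution. If the new plates still give patches, test whether your enzyme fizzes in hydrogen peroxide and prepare another batch.

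Plate each species alone as well. The yellowish colonies of E. ictaluri may be enough to distinguish it. Should the Vibrio look alike or overrun the spots, add a selective agent while retaining catalase, and measure recovery against catalase agar without that agent.

Finally, repeat the experiment with at least three cultures per condition, all spotted on the same batch. Keep the plates at 30 °C, examine them after one night and again at 48 hours, and count separate colonies once their numbers stop rising. Your CFU/mL is the average per spot multiplied by the dilution factor and divided by 0.005. Compare the conditions on a log scale, leaving out the estimates from your first attempt.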